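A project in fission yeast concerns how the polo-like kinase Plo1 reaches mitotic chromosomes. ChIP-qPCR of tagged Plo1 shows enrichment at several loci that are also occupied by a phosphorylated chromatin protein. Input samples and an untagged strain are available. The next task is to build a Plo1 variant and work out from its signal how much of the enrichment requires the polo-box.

The usual approach is to mutate the two phosphate-contacting "pincer" residues and call whatever remains polo-box independent. Its flaw is the assumption that poor peptide binding in vitro means no docking in cells.

Write each ChIP/input value as a sum of background B, docking D and other recruitment R. If an allele preserves a fraction f of docking, then:

- Untagged = B
- Wild type = B + D + R
- Mutant = B + fD + R

The retained fraction is therefore (mutant − untagged)/(wild type − untagged) = (fD + R)/(D + R).

This measures other recruitment only when f is near zero. For budding yeast Cdc5 at cohesin sites, R is negligible, yet pincer mutations leave half or more of the signal. Bringing f near zero takes damage to the peptide-binding cleft. The procedure follows from that requirement.

1. Align Plo1 with Cdc5 and build the equivalent of W517F/V518A/L530A, which alters the cleft and its conserved tryptophan. This choice matters most. Build the pincer allele too, because the evidence covers one kinase and one partner, and only a comparison in cells will show whether it suffices for Plo1.
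2. Express each tagged allele from the native promoter. Keep a repressible wild-type copy, since the cleft mutant may not support growth.
3. Synchronize the cells, repress that copy before mitosis, and collect them in a mitotic arrest under continued repression. Establish the depletion time for your system.
4. Calculate the retained fraction at several strongly enriched loci, where the denominator is large.
5. Confirm equal protein levels, since a scarce protein also lowers the numerator.
6. Because misfolding could lower it too, replace the partner's candidate serines and threonines with alanine in groups, including those outside Cdk motifs. Loss of wild-type Plo1 while the partner stays on chromatin supports phosphorylation-dependent docking.

Consider a second route only where signal survives the cleft mutation.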